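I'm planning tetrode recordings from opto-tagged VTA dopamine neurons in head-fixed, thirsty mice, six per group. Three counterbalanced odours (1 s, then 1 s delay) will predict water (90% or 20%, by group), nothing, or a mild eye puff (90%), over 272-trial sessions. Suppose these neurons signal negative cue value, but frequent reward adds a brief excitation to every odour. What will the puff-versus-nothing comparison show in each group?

The puff is mild, so my first thought is whether the mice will learn its cue when water is plentiful. They would have to treat that odour as equivalent to the nothing odour. But even a modest eye puff is a reliable conditioning stimulus, and yours follows at two seconds on 90% of trials, giving roughly 80 pairings per session if the odours are equally frequent. Both groups get the same training, so failure to learn seems unlikely, and anticipatory eyelid closure will document it.

On your assumptions, then, the puff odour should give lower firing than the nothing odour in both groups. With 20% reward, I'd expect a fairly clean dip below baseline. With 90% reward, both odours gain an early burst, so the puff response becomes excitation followed by inhibition, and its average may be near or above baseline.

An excitation added equally to both odours cancels when you subtract them. The puff-minus-nothing difference therefore stays negative in each group, and should be easiest to see after the initial burst.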